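Yeast mitochondria that cannot divide fuse into nets. These nets trap protein aggregates in the mother cell, a task that division normally assists. Scoring only aggregate retention therefore makes division appear unnecessary, however many cells are counted.

The protein vinculin has two contacts clamping it closed. A mutant with one weakened still forms no droplets with its partner talin, so that contact seems irrelevant. In each case, a second mechanism preserves the outcome.

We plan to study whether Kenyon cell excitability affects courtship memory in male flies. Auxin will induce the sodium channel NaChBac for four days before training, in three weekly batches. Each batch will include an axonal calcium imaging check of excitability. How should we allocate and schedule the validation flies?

The check observes only an outcome, and replication cannot expose a loss that another mechanism consistently covers.

- Retention and closure correspond to axonal calcium.
- Division and the weakened contact correspond to spiking.
- Nets and the remaining contact probably correspond to slow depolarisations with local compensation.

More imaging would just overestimate excitability more precisely. At four days, these cells show normal axonal calcium although they scarcely spike.

Allocate the flies to whole-cell recording on each batch's training day, totalling about ten cells per group, including induced controls. Count fast spikes during one-second steps from −40 to +100 pA. If you cannot patch, use those same days to image cell bodies, including non-responders.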